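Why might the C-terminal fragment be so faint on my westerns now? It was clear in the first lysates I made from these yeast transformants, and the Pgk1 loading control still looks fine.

My first suspicion is that the cells now make less of it, through plasmid loss or selection for low expressers, which Pgk1 wouldn't reveal. Go back to frozen stock or retransform, and keep selection throughout.

Next comes degradation during lysis or storage, as lone fragments are often unstable. Try rapid TCA extraction of fresh log-phase cells. A tired antibody is the third possibility, so make a fresh dilution.

To separate these, run an original lysate beside extracts from current cells and fresh transformants. If only the current cells are faint, the strain has changed. If all are faint, suspect detection, and if only the original is strong, suspect extraction.

Look for a full-length band too. If you co-express an overlapping N-terminal fragment, recombination can rebuild the gene and make one plasmid dispensable, so select for both markers even if the protein is essential. Recode the overlap if that isn't enough.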